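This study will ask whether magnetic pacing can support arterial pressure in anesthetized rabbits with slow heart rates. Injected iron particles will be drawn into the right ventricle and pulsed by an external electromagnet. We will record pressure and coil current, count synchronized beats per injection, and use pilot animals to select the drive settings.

The natural choice, favoring settings that retain particles, can sacrifice capture. In rats at 5 Hz, 40 ms gaps or a baseline one-quarter of pulse amplitude nearly eliminates it despite sufficient particles.

Because this is unestablished in rabbits, each candidate will be followed, without reinjection, by brief, zero-baseline square pulses. Improvement will reject the candidate. Failure of both will prompt load, position and field checks. Other results, confounded by fading, will require separate, freshly loaded rabbits.

Unless those support the candidate, we will use the brief pulses, field mostly off, accepting washout and possibly only seconds of pacing.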